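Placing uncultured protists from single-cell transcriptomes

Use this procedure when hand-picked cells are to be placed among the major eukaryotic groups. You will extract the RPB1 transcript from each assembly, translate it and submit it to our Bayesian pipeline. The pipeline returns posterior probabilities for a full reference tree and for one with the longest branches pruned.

1. Flag every unexpected clade, even if both runs support it. Slowly evolving RPB1 sequences can group strongly and survive pruning, for reasons that remain unsettled.
2. Retrieve other proteins from the assemblies and references, choosing ones in which the members aren't unusually slow. Build their trees, because rerunning RPB1 supplies no independent evidence.
3. Inspect those proteins for shared derived indels, which can also corroborate kinship.
4. Accept the clade if this outside evidence supports it. Otherwise enter "unresolved by RPB1", whatever the posterior.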